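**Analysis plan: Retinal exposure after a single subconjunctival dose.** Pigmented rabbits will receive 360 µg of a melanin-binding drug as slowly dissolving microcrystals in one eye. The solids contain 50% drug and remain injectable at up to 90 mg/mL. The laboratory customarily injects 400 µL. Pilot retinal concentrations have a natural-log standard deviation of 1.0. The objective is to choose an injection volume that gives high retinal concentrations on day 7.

The test arm will receive the full dose in the smallest reproducible volume. Dose divided by the product of loading fraction and maximum solids concentration gives 360/(0.5 × 90) = 8 µL. The reference arm will receive 400 µL containing the same drug and excipient masses, with saline making up the difference.

We predict higher retinal levels with 8 µL, provisionally by 3- to 20-fold. Reasoning from scleral coverage alone would favor 400 µL, but it omits possible losses to the additional conjunctival vessels and lymphatics that a broad depot contacts. Prior evidence is narrow and this mechanism is untested, so testing will be two-sided.

**Dosing.** Expelled aliquots will be assayed for losses from settling and dead space. Animals will be randomized, injections will be posterior, and reflux will be recorded for every eye.

**Sample size.** For 80% power at 5% significance, each arm requires approximately 1 + 16(s/ln R)² animals. A log standard deviation s of 1.0 and a fold difference R of 3 give 15 after rounding up.

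**Bioanalysis.** The quantification limit will be set for the 400 µL arm, without assuming that levels seen in smaller eyes will carry over. Parent drug and active metabolites will be measured. Retina will be dissected free of choroid and pigment epithelium, whose concentrations can be an order of magnitude greater.

**Primary analysis.** Natural-log concentrations will be compared by Welch's t-test and reported as a geometric mean ratio with its 95% confidence interval.

**Secondary analysis.** Additional animals will supply retina and injection-site tissue immediately after dosing and on day 21. An initial depot deficit will suggest reflux or underdosing, and a steeper subsequent fall will suggest faster clearance.

**Scope.** Two volumes cannot define an optimum or scaling law. Conclusions will not extend to solutions, early peaks, polymer-controlled release or other routes.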